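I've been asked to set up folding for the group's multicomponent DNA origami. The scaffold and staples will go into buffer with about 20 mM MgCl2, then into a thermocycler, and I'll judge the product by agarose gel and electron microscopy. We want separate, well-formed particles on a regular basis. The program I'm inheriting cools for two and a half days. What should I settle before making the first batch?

The temperature program matters most. These structures fold mainly over a few degrees. Spending 1–4 hours there gives almost as strong a monomer band as the 2.5-day ramp, with far fewer multimers and aggregates. That is known for a handful of designs, so I'll expect it and check ours. Whether the extra clumping happens while the sample is warm or as it creeps below 40 °C is unsettled, but I can skip both periods.

First I need those few degrees. I'll put 250 µL of mixture, at 10 nM scaffold and 100 nM staples, in a temperature-controlled fluorometer with excitation and detection at 350 nm. After denaturing at 67 °C, I'll drop one degree every 30 minutes and mark where scattering rises sharply.

Batches will get 15 minutes at 67 °C, 30 minutes at each marked degree, and a fast drop to 4 °C. Aggregates scatter too, so I still need the gel, plus micrographs of its leading band. If those show clean, properly shaped monomers, this becomes our routine.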